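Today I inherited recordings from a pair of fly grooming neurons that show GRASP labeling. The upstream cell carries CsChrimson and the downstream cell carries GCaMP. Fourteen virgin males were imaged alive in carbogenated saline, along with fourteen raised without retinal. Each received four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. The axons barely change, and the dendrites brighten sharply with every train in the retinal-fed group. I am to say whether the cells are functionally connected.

Inhibition in a living brain can hide the entire response to a real input, so a flat recording in saline cannot rule a connection out. If these cells had been silent, I would ask for another run after 15 minutes in 150-300 µM picrotoxin with 50 µM CGP54626, along with controls under the same drugs.

But the dendrites already answer every train in plain saline. There is no missing response to uncover, and blockers would only add spontaneous activity. Quiet axons do not change that, because a dendritic calcium signal need not be detectable at the terminals. The ordinary analysis is the right one.

First, I will draw regions over the dendrites at the labeled contact, with separate regions for the axons so that they do not dilute the signal.

Second, I will convert each trace to ΔF/F = (F − F0)/F0, using the average fluorescence between 10 s and 0.2 s before the light as F0.

Third, I will take the area from light onset until 1 s after the train ends, measured against the final second before onset. I will also check that the rises line up with the trains.

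Fourth, I will average the four trials to get one value per animal. Fourteen per group is a reasonable number, and all are virgin males, so there is nothing to split by sex or mating state.

Finally, I will compare the groups with Mann-Whitney tests, applying Holm correction across the dendritic and axonal comparisons. The flies without retinal matter most here, since they show whether red light alone could explain the brightening.

If the dendritic difference holds, I will report a functional connection in virgin males under drug-free conditions and give the axonal result beside it. Whether the response is monosynaptic remains a separate question.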